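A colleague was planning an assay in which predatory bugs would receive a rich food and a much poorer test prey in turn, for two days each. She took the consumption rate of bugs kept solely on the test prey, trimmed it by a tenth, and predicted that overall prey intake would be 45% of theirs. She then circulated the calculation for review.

Slightly discounting the prey-only rate is customary, but it assumes that hunger returns quickly. That rate comes from undernourished animals, whereas well-fed bugs can largely sit out a two-day gap, eating about a third as much. She should multiply the fraction of time on test prey by the relative feeding rate during that time: 0.5 × 0.3 gives about 15%. Prey-borne exposure probably falls similarly. Because 0.3 has limited support, she should check it by counting prey eaten under both diets over several cycles, correcting for losses without predators.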